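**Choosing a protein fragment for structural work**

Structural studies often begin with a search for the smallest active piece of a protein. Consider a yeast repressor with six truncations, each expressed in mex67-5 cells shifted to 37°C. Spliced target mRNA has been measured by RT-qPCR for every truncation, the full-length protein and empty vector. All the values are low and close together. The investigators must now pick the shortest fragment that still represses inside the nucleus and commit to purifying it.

These measurements cannot support that choice. Transcripts trapped by an export block can be degraded by the nuclear exosome, which depletes the control and makes active and inactive fragments look alike. Repeat the series in mex67-5 rrp6Δ, which lacks a nuclear exosome nuclease. Harvest after pre-existing mRNA has mostly cleared, while the vector control retains ample spliced transcript. Rank fragments by 1 − S(fragment)/S(vector), with S the spliced RNA normalised to SCR1. Because experience varies among laboratories, first verify that the deletion restores the control signal and that full-length protein reduces it.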